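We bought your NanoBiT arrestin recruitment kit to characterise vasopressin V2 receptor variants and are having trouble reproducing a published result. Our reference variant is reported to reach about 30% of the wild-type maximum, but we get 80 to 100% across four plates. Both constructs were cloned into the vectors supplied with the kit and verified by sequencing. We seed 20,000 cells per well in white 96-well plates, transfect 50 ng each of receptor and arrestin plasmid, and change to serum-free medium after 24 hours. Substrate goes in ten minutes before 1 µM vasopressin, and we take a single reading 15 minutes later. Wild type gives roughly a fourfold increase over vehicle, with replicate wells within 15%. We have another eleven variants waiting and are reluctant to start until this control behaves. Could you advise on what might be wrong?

My best bet is that excess receptor is masking the defect. Many V2 variants reach the surface poorly, but when overexpressed can still deliver enough receptor to recruit the available arrestin. Your consistent replicates suggest the reagents are working.

I would consider these causes in order:

1. Expression is too high. Try 50, 15, 5 and 1.5 ng of receptor plasmid, holding arrestin at 50 ng and keeping total DNA constant with empty vector. Use the lowest amount that gives a reliable wild-type response.

2. Normalisation is hiding the difference. A poorly expressed variant can give a third of the light in both vehicle and stimulated wells, yet the same fold change. Compare vehicle-subtracted luminescence on your four existing plates today.

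3. The dose differs from the paper's. At 1 µM, vasopressin can overcome a substantial loss of potency. Run a curve from 10 pM to 10 µM and compare both EC50 and maximum.

4. The single reading misses slower recruitment. V2 holds arrestin stably, so a slow variant may catch up by 15 minutes. Record a baseline, then read every minute or two for 30 minutes at constant temperature.

One plate should separate these. Test both receptors at the four DNA amounts with vehicle, 10 nM and 1 µM vasopressin, in triplicate, and read kinetically. A gap that opens with less DNA points to expression, one confined to 10 nM to potency, and one that closes over time to kinetics.

If they still match, sequence the actual tube used for transfection to exclude a mix-up, then compare your cell line, arrestin isoform and tag positions with the paper's. If you use a protein-production line such as HEK293 EBNA, try both constructs in the authors' line or a kidney epithelial line, as production cells may fold a marginal receptor well enough to make it look normal. Requesting the authors' plasmids is the most direct fallback, since some defects depend on assay format.

Once the control separates, run the other eleven as full curves with wild type and the reference on every plate. Measure surface expression alongside, so you can distinguish poor trafficking from poor recruitment.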